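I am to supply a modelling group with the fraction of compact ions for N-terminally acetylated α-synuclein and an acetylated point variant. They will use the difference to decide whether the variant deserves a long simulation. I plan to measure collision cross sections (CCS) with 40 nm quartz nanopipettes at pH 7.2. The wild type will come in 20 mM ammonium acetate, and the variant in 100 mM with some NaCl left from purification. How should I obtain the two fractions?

I need both proteins in the same low-salt buffer before calculating anything. The wild type is disordered with oppositely charged ends, and raising ionic strength can shift its ions towards extended forms. Ammonium acetate alone can move mean CCS by about a tenth over this range, while NaCl can almost erase the compact population. If the variant responds similarly, spraying the tubes as supplied could pass off a buffer effect as a mutation effect.

I will exchange both into one batch of 20 mM ammonium acetate without NaCl, matching pH, concentration, emitters and gentle settings. The variant's response is only an expectation, so each protein also gets one 100 mM sample.

For each replicate, I will sum intensity-weighted CCS distributions across all charge states, including adducts. The compact fraction is the area below one shared boundary divided by the total area.

These numbers describe ions, so any claim about solution size needs diffusion NMR or small-angle X-ray scattering. I will recommend the simulation only if the difference in matched buffer exceeds the replicate scatter.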